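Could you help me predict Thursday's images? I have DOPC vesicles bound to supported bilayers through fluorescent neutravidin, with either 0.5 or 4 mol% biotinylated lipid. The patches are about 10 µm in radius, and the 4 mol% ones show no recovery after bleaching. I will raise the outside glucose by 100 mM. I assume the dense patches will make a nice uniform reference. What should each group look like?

Expect dark holes in both groups. Your bleaching test involved no load, whereas this shock opens blisters that stretch bonds and force them sideways intact. Even a nearly saturated layer gives way, leaving essentially no neutravidin in the blisters.

Crowding changes their position and size. Fractional penetration from the edge scales as √(D/(RKΔΠ)), where D is solute diffusivity in the gap, R is patch radius, K is water permeability and ΔΠ is the osmotic pressure jump. Size and spacing scale as √(αz/K), where α is Darcy water mobility and z is gap height. Dense bonds lower D and α, so sketch small, closely spaced peripheral holes at 4 mol%, and larger, more widespread ones at 0.5 mol%. Draw slightly expanded patches without bright rims. Treat the scalings as trends, since their experimental support is qualitative.

On Thursday, include a lipid dye and record both channels as the glucose arrives. Check that each hole lies under a dome, then total the background-subtracted neutravidin signal across the adhered area. A constant total supports sliding, and loss beyond bleaching suggests rupture.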